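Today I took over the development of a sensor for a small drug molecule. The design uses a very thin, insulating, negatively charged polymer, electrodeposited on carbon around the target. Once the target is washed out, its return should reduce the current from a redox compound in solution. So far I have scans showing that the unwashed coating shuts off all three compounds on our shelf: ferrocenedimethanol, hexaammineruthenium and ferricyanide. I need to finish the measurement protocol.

My instinct is to cross off ferricyanide, since a negative film will suppress its signal. But what would make the current fall on binding? The emptied film has to be limiting the reaction already. Washing out the template can halve its thickness and open pores, leaving the other two probes almost unhindered. Their large peaks would then tell me little about occupancy. My existing scans cannot reveal this, because they precede extraction.

So ferricyanide goes first, at 10 mM in pH 7.4 phosphate buffer. I'll record bare, coated, extracted and rebound peaks on imprinted and non-imprinted electrodes, keeping rinses identical and incubations free of probe. I want the extracted peak, I₀, well above the coated one and clearly short of the bare one. With I as the rebound peak, I'll judge conditions by S = (I₀ − I)/I₀ and by how far it exceeds the control.

This preference has support from only one polymer and template. If ferricyanide remains completely blocked, or we change the film's thickness or charge, I'll compare all three at every stage.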